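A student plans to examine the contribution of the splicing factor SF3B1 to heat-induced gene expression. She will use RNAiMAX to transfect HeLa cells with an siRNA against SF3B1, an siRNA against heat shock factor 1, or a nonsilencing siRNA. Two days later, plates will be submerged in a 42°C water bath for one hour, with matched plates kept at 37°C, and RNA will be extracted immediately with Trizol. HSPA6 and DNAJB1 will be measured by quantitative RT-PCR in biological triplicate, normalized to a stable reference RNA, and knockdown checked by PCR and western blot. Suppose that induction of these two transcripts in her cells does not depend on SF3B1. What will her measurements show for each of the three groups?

One hour at 42°C activates HSF1 and allows both transcripts to accumulate, so immediate extraction should capture a clear response. HSPA6 starts near the detection limit, making its fold induction large but imprecise, while DNAJB1 has appreciable basal expression.

Transfection or unintended silencing could weaken the response and mimic a requirement for SF3B1. The nonsilencing siRNA accounts for general transfection effects, though not sequence-specific ones. An off-target effect would need to suppress HSF1 or another limiting component substantially, which is possible but unlikely for any given siRNA. A second sequence would settle the matter if a reduction appeared.

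SF3B1 depletion can also impair splicing and viability. However, induction is assumed to be independent of SF3B1, and normalization to a stable RNA corrects for having fewer cells. Widespread deterioration would be needed to obscure such a strong response.

The nonsilencing group should therefore show strong induction, roughly hundreds-fold or more for HSPA6 and several-fold to tens-fold for DNAJB1. The SF3B1 group should show about the same induction despite confirmed knockdown. The HSF1 group should show markedly reduced induction of both, with some response remaining because depletion is incomplete. At 37°C, all three groups should have low expression.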